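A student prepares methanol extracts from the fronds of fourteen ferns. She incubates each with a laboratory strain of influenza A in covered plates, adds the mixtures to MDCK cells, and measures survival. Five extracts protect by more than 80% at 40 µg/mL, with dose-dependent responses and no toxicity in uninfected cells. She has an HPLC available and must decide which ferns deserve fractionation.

She should prioritize ferns that protect better than their pheophorbide A content predicts.

**Question 1. Why is strong protection insufficient?**

This chlorophyll breakdown product can inhibit enveloped viruses at tens of ng/mL, even with dark incubation, so traces could explain an entire hit. It is also too widespread to justify rejecting every extract containing it.

**Question 2. How does she obtain the prediction?**

She quantifies it by HPLC at 650 nm against an authentic standard, then calculates c = extract dose × mass fraction. Three independent titrations of pure pigment give the midpoint EC50 and slope h in P(c) = c^h / (EC50^h + c^h). Because laboratories disagree about the effect, she must check it using her own virus, cells and lighting.

**Question 3. Suppose two ferns each give 90% protection, against predictions of 20% and 87%. Which advances?**

The first advances, provided its 70-point excess clears measurement and prediction uncertainty. Three points falls within typical noise of about ten. Further dilution could expose hidden activity in the second. Excess indicates unexplained activity without proving a new antiviral.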